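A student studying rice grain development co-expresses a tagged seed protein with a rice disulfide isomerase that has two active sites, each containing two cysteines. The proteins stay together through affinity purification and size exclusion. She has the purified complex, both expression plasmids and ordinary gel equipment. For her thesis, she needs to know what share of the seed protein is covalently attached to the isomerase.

**Question 1. What would most people try first, and why might it fail?**

They would block thiols with N-ethylmaleimide (NEM) and read a nonreducing gel. However, the isomerase cysteine that bonds to the partner has a neighbor, the resolving cysteine, which can break that bond. If buried, it can apparently escape NEM and attack once SDS unfolds the complex, even with NEM present. Most of the linkage can vanish. More NEM or more time may change nothing, so a plateau does not prove complete trapping.

**Question 2. What should she do?**

The essential checks are stoichiometry and a resolving-cysteine mutant.

1. Determine the purified partners' molar ratio on a reducing gel, which does not depend on bond survival.
2. Treat the complex with 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes.
3. At equal loading, calculate the seed protein's linked fraction as 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). Suspect bond loss if this is far below the associated fraction.
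4. Change each resolving cysteine to alanine separately, and process these complexes beside the wild type. A large increase implicates that cysteine. Require matching migration, since the wrong mutation can trap a non-native species. If partner folding suffers, co-express another isomerase that does not co-purify.
5. Mutate the seed protein's suspected linking cysteine. If it stays stable but stops co-purifying, association probably requires the disulfide.

**Question 3. What can she report?**

She should give the wild-type value as a lower bound, alongside the ratio and mutant value. The mutant may stabilize a transient bond, so it cannot give exact wild-type occupancy. Evidence for this loss is narrow and burial is inferred, so she must test her own complex and borrow no correction factor.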